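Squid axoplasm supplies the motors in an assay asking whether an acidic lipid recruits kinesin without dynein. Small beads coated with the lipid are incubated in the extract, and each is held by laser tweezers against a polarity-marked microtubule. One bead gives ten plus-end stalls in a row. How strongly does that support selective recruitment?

Most people would multiply ten probabilities, as for coin tosses. But only the patch facing the microtubule supplies pulling motors, so these stalls share one toss. To toss again, lift the bead, let it tumble with the laser off, recapture it and retest on that microtubule.

If a bead with both motors pulls plus-ward with probability p, then n independent active placements all agree with probability pⁿ + (1−p)ⁿ. At even odds, getting below 5% requires six placements. Clear minus-end stalls in any of them reveal dynein as well.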